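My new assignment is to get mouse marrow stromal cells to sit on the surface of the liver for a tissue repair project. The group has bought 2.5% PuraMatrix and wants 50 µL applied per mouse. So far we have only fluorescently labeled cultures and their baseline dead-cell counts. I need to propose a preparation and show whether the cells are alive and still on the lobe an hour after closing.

I am tempted to correct the peptide's acidity, but NaOH creates aggregates and costs viability. Breaking them up by sonication saves the cells while leaving a material that can grip glass yet leave an organ. I will keep it acidic and aim for 0.8%: 16 µL of sonicated stock, made up to 25 µL at roughly 10% sucrose, freshly mixed with 25 µL of cells in Hanks' salts. This reasoning comes from hearts and other stromal cells, so I must compare death against saline at 10 and 60 minutes and verify retention on the liver itself.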